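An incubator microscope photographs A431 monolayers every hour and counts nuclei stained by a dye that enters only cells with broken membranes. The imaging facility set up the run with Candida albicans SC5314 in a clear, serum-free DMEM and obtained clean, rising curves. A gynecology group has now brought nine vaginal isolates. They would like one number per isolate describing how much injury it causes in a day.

Image the infections in serum-free, phenol red-free RPMI-1640. The reason follows from what makes a nucleus light up.

Dye enters after membrane injury, that injury depends on hyphae and their candidalysin, and hyphal growth depends on both strain and medium. Each count is therefore N = B + D(strain, medium), where B is background death and D is fungal damage.

In serum-free DMEM, the unusually filamentous SC5314 keeps D large. Most vaginal isolates remain yeasts or short germ tubes, so their counts can collapse toward B. Better optics cannot recover injury that never occurred. RPMI permits the filamentation needed for differences to emerge.

Start with one yeast per 100 cells on equally confluent monolayers, using RPMI for both wells and inocula, and read at 24 hours. Subtracting uninfected counts removes B, and scaling to the same plate's reference gives 100 × (isolate − uninfected)/(SC5314 − uninfected).

These conditions rest on limited experience with enzyme-release assays. Verify with a few isolates that your images show hyphae, intact uninfected monolayers, and staining reproducibly above background.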